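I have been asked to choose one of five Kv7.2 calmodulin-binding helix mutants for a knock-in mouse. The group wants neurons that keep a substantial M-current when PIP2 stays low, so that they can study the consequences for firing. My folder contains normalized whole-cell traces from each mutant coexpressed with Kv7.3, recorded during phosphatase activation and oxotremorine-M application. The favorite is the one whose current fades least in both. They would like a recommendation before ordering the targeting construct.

The mouse needs a channel that works on little PIP2, and these traces cannot establish that. A mutant that responds slowly could resist both treatments while needing more lipid than wild type. We might then breed animals with too little M-current even at rest. Normalization would have hidden the warning.

I will express wild type and each mutant with and without PIP5K to raise PIP2, holding channel DNA and the Kv7.2 to Kv7.3 ratio constant. I will record pA/pF at a saturating voltage, around +40 mV. Activation midpoints will not do, since they can shift equally in mutant and wild type.

The deciding quantity is F, the mean density with PIP5K divided by the mean density without it. Larger F suggests lower apparent affinity. I will compare only matching heteromers, bootstrap the differences and leave unresolved pairs tied.

Next I will check surface expression and whether PIP5K brings small currents up to the wild-type level. Full rescue with normal expression points to an increased PIP2 requirement and rules a candidate out. Partial rescue could mean very weak binding or faulty conduction, coupling or trafficking, so those mutants go on a separate list. A pore mutant will serve as a control.

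In separate cells with the voltage-sensitive phosphatase, I will step to −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. I will take decay and recovery half-times, since the curves can be sigmoidal, without converting them into a dissociation constant.

I want healthy basal current, small F and slow decay. Large F with fast decay suggests ordinary low affinity, while large F with slow decay and recovery suggests a greater requirement with altered kinetics.

Evidence for that last pattern is limited to one residue, and rescue cannot separate binding from gating. Before we order, I will test the finalist with diC8-PIP2 concentration-response curves in excised patches.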